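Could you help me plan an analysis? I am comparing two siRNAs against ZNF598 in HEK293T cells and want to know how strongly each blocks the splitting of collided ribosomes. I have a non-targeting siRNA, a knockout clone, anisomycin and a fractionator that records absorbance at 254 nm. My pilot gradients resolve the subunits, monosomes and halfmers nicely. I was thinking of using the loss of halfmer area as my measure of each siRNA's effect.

Build your score from polysomes, 60S and 80S instead. Anisomycin still produces halfmers in cells without ZNF598, so even a perfect siRNA would not be expected to remove them. What ZNF598 loss suppresses is the movement of material out of polysomes and into both 60S and 80S. Keep 80S in the score, although a simple picture of splitting predicts only free subunits.

1. Prepare non-targeting, siRNA-treated and knockout cultures, each with and without anisomycin, in biological replicates. Start near 500 nM and run a time course to find where the two controls differ most.
2. Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance. Separate halfmer shoulders by the same rule in every trace.
3. For each measurement, calculate Δ as the anisomycin-treated fraction minus its matched unstressed fraction. Under anisomycin, the knockout should show higher polysomes, lower 60S and lower 80S than the non-targeting control.
4. Calculate percentage inhibition as 100 × (Δnon-targeting − ΔsiRNA)/(Δnon-targeting − Δknockout). Use the measured knockout response, which may not be zero.
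5. Average the measurements whose control separation clearly exceeds replicate noise. They describe one redistribution and should agree, so take your uncertainty from biological replicates.
6. Report halfmers separately. Normalising them to the knockout will not rescue them, because a near-zero denominator amplifies noise.
7. Compare the unstressed profiles, since reduced ribosome loading can mimic inhibition. If baselines shift, assess elongation by harringtonine runoff with puromycin labelling. The polysome-to-monosome ratio alone cannot establish speed.
8. Transfect the knockout with each siRNA too. An effect that works through ZNF598 should disappear there.

The support for these directions comes from genetic deletion in one neuroblastoma line, and the combined score is still a proposal. Confirm the pattern in your own controls, and do not read percentage inhibition as percentage of protein lost.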